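How can a protein be in your sample and missing from your data? Take proteins clumped on silica beads for mass spectrometry. An overnight enzyme digestion at room temperature identifies fewer of them than a short, hot digestion with a heat-stable enzyme, possibly because the cool clumps keep the enzyme out.

Or take the receptor TIM-3 on cultured T cells. Stain intact cells with antibody and it seems to decline as the culture ages, even while the total rises. Older cells keep much of it inside, where the antibody never goes.

Each method counts only what its reagent can touch. Now try a prediction.

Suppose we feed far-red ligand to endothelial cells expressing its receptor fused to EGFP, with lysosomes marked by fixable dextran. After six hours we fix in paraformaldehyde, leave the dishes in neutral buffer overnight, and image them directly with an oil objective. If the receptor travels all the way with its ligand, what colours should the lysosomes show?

Again our target is enclosed, and something must reach it. You may object that GFP needs no enzyme or antibody. But it needs relief from acid, which leaves less than a tenth of it fluorescent at lysosomal pH. Our reagent is the buffer, and our counterpart of the clump or cell surface is the lysosomal membrane. That acid survives fixation is unproven, but GFP in such preparations can certainly go undetected. So you may well see dextran and ligand with no green, and wrongly announce recycling or degradation.

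Before claiming either, open the membranes at neutral pH. You need no heat, just 0.25 mg/mL saponin in neutral PBS for 20 minutes after fixation. Keep a companion dish untreated, and compare dextran-positive compartments at the same settings. If green appears, the tag had arrived. If it doesn't, write "not detected", and turn to anti-receptor staining and lysosomal protease inhibitors.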